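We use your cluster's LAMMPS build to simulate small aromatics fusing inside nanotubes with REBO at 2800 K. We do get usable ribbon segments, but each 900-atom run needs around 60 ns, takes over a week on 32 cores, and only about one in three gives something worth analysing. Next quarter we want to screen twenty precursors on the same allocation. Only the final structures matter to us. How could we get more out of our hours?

Run many small jobs side by side. With only 28 atoms per core, much of your allocation is probably going on communication. I would make these changes in order:

1. Benchmark 1, 2, 4 and 8 cores, and choose the lowest cost per nanosecond with tolerable turnaround. Expect 1 to 4 to win. Pack jobs together if you are charged per node.
2. Weaken the C-H bonds slightly, since bound hydrogen blocks fusion. Raising REBO-II's attractive C-H exponent β from 1.4344 to about 1.54 Å⁻¹ can give ribbons within a nanosecond at 3000 K. The window is narrow and may shift, so scan 1.50 to 1.57 in steps of 0.01 on a known precursor, looking for flat, hexagon-rich strips with hydrogenated edges.
3. Stop runs once ring counts and the largest fragment size plateau, testing your stopping rule on existing trajectories first.
4. If the host only provides confinement, freeze it and exclude its internal interactions, or substitute a cylindrical Lennard-Jones wall. Thermostat only the guests.
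5. Try 3000 K on a known precursor, checking that the products stay comparable. Going hotter destabilises a flexible host. If your timestep is 0.1 fs, also test 0.2 to 0.25 fs for energy conservation.
6. Screen all twenty with three seeds each, then give the best five and any borderline cases about ten more. At your success rate, three seeds miss a good precursor 30% of the time, so rank on partial growth too.

Avoid stripping hydrogen or weakening its bonds further. It protects ribbon edges, and losing it favours closed tubes and capsules. Tuning β can bias the ranking, so confirm the finalists with your original settings, then cool and minimise before comparing structures.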